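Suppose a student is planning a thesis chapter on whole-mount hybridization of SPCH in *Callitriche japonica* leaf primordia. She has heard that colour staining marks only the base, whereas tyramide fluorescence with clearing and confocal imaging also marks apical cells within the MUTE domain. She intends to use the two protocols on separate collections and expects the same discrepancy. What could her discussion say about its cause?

The discussion may offer lower colorimetric sensitivity as one possibility. It should also name stage, since SPCH expression changes during growth, and differences in hybridization, antibodies, clearing and optics. Separate collections cannot distinguish these.

To say more, she should hybridize one size-matched batch, then divide it among normal colour development, prolonged development and the complete fluorescence procedure, each with a sense control. Cells revealed by fluorescence alone would implicate detection or imaging, without singling out tyramide. In that event, she should report exactly that and draw her map from the fluorescence.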